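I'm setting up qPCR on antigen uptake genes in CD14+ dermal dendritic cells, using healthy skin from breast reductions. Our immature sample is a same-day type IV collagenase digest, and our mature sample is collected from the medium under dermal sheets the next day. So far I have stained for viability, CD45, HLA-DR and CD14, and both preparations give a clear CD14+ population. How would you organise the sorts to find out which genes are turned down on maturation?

Add CD1c and sort the CD14+CD1c+ population from the digest and the medium alike. Your clear population in the digest includes CD1c− macrophages, even once autofluorescent cells are gone. They remain in the sheets while the CD1c+ dendritic cells leave, so any uptake gene favoured by macrophages would look turned down simply because those cells are missing.

Upstream of that gate, keep viable CD45+HLA-DR+ singlets and reject CD3+, CD19+, XCR1+ and autofluorescent events. Place the CD1c boundary with a fluorescence-minus-one control for each preparation, allowing for slightly weaker staining overnight. Leave Siglec-1 and CLEC10A out of your gating, since emigrants carry less of both.

Do a practice sort, as you may get few cells. Run your primers on the digest's CD14+CD1c− fraction too, and suspect carryover if your declining genes track that fraction. Use CD80 and CD86 to confirm maturation.

This pattern hasn't held in every laboratory. Before committing samples, look for retained CD14+CD1c− cells in the used sheets, and make sure that purified ones remain CD1c− after 24 hours.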